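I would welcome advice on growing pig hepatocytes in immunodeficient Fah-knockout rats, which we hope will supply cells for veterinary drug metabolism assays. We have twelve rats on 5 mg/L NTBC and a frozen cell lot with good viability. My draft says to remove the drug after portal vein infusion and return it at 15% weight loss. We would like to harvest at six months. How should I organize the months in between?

Replace the weight trigger with dated water changes. A rat can have severe liver damage before losing much weight, and full withdrawal typically kills in about ten days. Merely lowering the dose to 0.2 mg/L extends that to only about three weeks, so you must also cap the duration.

Give retrorsine at 30 mg/kg intraperitoneally two weeks before infusion to block host hepatocyte division. A week later, begin alternating 7 days at 0.2 mg/L NTBC with 4 days at 5 mg/L, and continue until harvest. Weight loss or illness can justify early rescue or a humane endpoint, but a healthy appearance never justifies delay. With nine-day phases, expect to lose about half.

This regimen rests on limited experience with human grafts, so check it first in a few untransplanted rats. Use survival, ALT, AST and fibrosis to choose the longest phase they tolerate repeatedly. The danger comes from the host and so applies to your project, but pig cells may expand at a different rate. Confirm repopulation with a pig-specific marker before committing to a harvest date.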